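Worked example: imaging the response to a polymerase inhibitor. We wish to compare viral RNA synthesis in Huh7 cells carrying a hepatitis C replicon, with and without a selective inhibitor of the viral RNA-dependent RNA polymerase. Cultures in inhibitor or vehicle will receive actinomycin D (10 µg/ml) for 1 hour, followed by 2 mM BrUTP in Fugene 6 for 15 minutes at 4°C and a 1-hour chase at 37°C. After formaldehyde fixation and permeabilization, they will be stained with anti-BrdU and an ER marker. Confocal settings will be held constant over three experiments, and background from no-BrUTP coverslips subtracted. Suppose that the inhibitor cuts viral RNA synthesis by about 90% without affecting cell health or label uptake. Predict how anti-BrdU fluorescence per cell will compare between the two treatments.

We can start with where this method comes from. BrUTP labelling under actinomycin D was established for viral work largely with vigorously replicating cytoplasmic RNA viruses. It relies on the viral polymerase ignoring the drug, accepting BrUTP and making enough antibody-accessible RNA to stand out once host transcription stops.

Does our replicon qualify? Actinomycin D intercalates into DNA, whereas NS5B copies RNA from RNA, with no DNA intermediate. Hepatitis C replication therefore continues over this short treatment. NS5B can incorporate the analogue, Fugene delivers it into the cytoplasm, and anti-BrdU recognises bromouridine in RNA. The chemistry carries over.

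The weaker assumption is abundance. A replicon makes much less RNA than a fast lytic virus, so we should consider residual host labelling, which the no-BrUTP coverslips cannot subtract. If host RNA supplied a tenth of the vehicle signal, our 90% inhibition would appear as an 81% drop. It would have to supply about half to reduce that to 45%. That seems unlikely with an hour of 10 µg/ml actinomycin D, which strongly suppresses nuclear transcription. Any nuclear remainder is also easy to distinguish from viral foci on ER-derived membranes, where the new RNA is locally concentrated. Replicon-free Huh7 cells given the same labelling would measure this floor.

Could viral RNA made before treatment mask the effect? It contains no bromouridine, so it stays invisible even if it is still abundant. We are measuring synthesis during the labelling period, with the inhibitor kept present throughout.

We therefore predict much lower anti-BrdU fluorescence per cell with inhibitor, roughly 10–20% of the vehicle value after background subtraction. Vehicle cells should show cytoplasmic, often perinuclear puncta associated with the ER marker. In treated cells those puncta should be faint or undetectable, with the ER staining still present.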